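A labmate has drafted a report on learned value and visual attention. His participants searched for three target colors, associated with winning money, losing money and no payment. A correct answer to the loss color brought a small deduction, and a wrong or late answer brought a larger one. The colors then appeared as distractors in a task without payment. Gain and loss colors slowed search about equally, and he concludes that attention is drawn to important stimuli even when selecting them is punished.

The larger deduction for misses means that selecting the loss color was never punished. Subtract the expected payoff for missing from that for answering correctly, and the result is positive for both gain and loss colors. Similar capture could therefore reflect similar reinforcement. Evidence for that account is indirect, and randomly assigning people to the two kinds of schedule would test it.

His claim needs training in which success itself costs money. Misses and late answers should be worth nothing for any color. Correct answers should bring −10¢ four times in five and +10¢ otherwise for loss, the opposite for gain, and nothing for neutral. He may fear that participants will stop answering, but when told only that winning and losing are possible, they mostly continue.

To absorb the modest accuracy gap, draw each target randomly from the colors with the lowest tally of correct answers. Compare loss distractors with gain directly, and with trained neutral using a Bayes factor. Finally, check whether people who attribute their earnings to color show more loss capture, as spotting the color and purposely withholding would predict.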